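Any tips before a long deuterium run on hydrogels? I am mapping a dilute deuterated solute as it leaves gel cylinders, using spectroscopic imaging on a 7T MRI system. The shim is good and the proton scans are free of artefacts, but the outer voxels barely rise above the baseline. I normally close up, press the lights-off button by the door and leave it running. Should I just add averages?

First record noise with the magnet room lighting cut at its circuit breaker. Your button may leave the lamp power supplies live, and they can pollute the deuterium band while proton scans look perfect. Testing only the button's two positions cannot expose noise that persists through both.

Ask facilities which breaker it is (try the technical room), whether you may switch it, and whether oxygen monitoring, ventilation, intercom and emergency lighting are unaffected. With a gel loaded, the RF door shut and the transmitter off, alternate between lit, button-off and breaker-off at unchanged gain and bandwidth. Compare noise spectra, standard deviations and, for an array, channel covariance.

Calculate R as the button-off standard deviation over the breaker-off one. Your current habit needs R² times the averaging, so a ratio of 1.1 would mean about a fifth more time.

Evidence for this is limited to one site, so let your repeats decide. If the two states match, keep using the button. If the breaker is quieter, leave it off for whole runs, including prescans and calibrations.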